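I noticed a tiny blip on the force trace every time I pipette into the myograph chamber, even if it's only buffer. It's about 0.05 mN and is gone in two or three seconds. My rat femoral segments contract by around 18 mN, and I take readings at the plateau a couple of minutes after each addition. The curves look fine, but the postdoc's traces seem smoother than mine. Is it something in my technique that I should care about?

No, that's a harmless addition artefact. Adding liquid briefly disturbs the bath, and the transducer is sensitive enough to pick it up. At 0.05 mN it's about 0.3% of your contraction, and it has gone long before you take a reading, so it won't affect your maximum responses or EC50 values. Seeing it with buffer alone also tells you it isn't a drug effect.

The postdoc's traces may look smoother simply because of how they're displayed or recorded. A wider force axis, a compressed time axis, a lower sampling rate or a low-pass filter would each hide a blip that small. If you're curious, put one of their files next to yours with the same axes and compare the acquisition settings.

If you'd like tidier traces anyway, a few habits help:

- Dispense gently against the chamber wall, just below the surface and away from the vessel and transducer.
- Steady your pipetting hand with the other one, without leaning on the myograph or its table.
- Stop at the pipette's first stop, or reverse pipette, so you don't blow a bubble into the bath.

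It would only deserve attention if the trace stepped to a new level and stayed there, which usually means the tip has touched a wire or support. Yours comes straight back, so keep your data and carry on as you are.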